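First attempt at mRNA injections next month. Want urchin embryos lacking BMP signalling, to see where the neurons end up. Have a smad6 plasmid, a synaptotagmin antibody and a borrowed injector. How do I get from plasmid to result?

Make capped mRNA, inject a dose series into zygotes, and stain larvae from the lowest dose that blocks BMP signalling. Dose matters because excess Smad6 also suppresses the response to Nodal, so the ventral ectoderm becomes neurogenic ciliary band too.

Sequence the plasmid, linearize 5 µg downstream of the insert and its 3′ UTR, and purify it. Transcribe 1 µg with a capped RNA kit matching the sense promoter, adding a tail if the vector provides neither a poly(A) tract nor a signal. Treat with DNase, precipitate with LiCl, wash well and check for one sharp band. Freeze small aliquots at −80°C.

Spend this month practising with dye. Dejelly eggs, row them on dishes coated with 1% protamine sulfate, and fertilize in seawater with 1 mM aminotriazole to keep the envelopes soft. Inject a consistent 2 to 4 pl before first cleavage, then wash and culture at your species' usual temperature.

For the experiment, try 0.05, 0.1, 0.15 and 0.3 mg/ml RNA with fluorescent dextran, aiming for 50 good embryos per dose, plus GFP mRNA and uninjected siblings. In Paracentrotus, selectivity is lost at roughly 0.2 mg/ml, but species, construct, RNA quality and injection volume can shift that. Fix some from every dose at mesenchyme blastula. You want dorsal phospho-Smad1/5/8 or msx gone while ventral chordin or goosecoid remains. The ventral marker decides it, since blocking either pathway removes the dorsal ones. Losing both suggests Nodal is blocked, so lower the dose.

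When controls are plutei, around three or four days, fix in 4% paraformaldehyde in seawater for 15 minutes, followed by a minute in cold methanol. Block, incubate with primary overnight at 4°C, and use a secondary in a different colour from the dextran. Test this on spare larvae now, since you need an antibody that recognizes urchin synaptotagmin B. At a selective dose, expect neurons to spread from the ciliary band into what would have been dorsal ectoderm, and repeat with three females.

If no dose separates the two pathways, use a published Alk3/6 or BMP2/4 morpholino for your species, which also makes a good independent confirmation.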